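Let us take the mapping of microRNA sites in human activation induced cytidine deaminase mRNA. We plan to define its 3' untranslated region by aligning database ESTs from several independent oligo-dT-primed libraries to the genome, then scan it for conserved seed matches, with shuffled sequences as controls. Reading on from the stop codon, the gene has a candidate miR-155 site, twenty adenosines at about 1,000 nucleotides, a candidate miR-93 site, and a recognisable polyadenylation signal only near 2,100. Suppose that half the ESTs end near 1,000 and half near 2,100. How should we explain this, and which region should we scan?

Two clusters of EST ends might suggest alternative polyadenylation, with a short isoform that escapes miR-93. Before accepting that, we should ask whether each end marks a real poly(A) tail. Oligo-dT anneals to any sufficiently long run of adenosines, and twenty is ample. A full-length mRNA primed at that run yields a cDNA that stops near 1,000 and appears to have a tail, although everything downstream has simply gone uncopied.

The sequence favours this explanation. True cleavage sites usually lie about 10 to 30 nucleotides after AAUAAA or a close variant. The end near 2,100 has such a signal, whereas the end near 1,000 has none and coincides with adenosines encoded in the genome. Agreement between independent libraries does not help, because all were primed in the same way, and the even split cannot be read as isoform abundance. Nor would our shuffled controls reveal the mistake, since they assess chance matches only within the region we supply.

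We cannot strictly exclude a short isoform, but claiming one would need evidence independent of oligo-dT priming, such as a Northern blot or ligation-based 3' end mapping. Stopping at 1,000 would meanwhile discard half the region, including a candidate site.

We therefore attribute the shorter ESTs to probable internal priming and scan the whole region from the stop codon to about 2,100, keeping both the miR-155 and miR-93 sites as candidates.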